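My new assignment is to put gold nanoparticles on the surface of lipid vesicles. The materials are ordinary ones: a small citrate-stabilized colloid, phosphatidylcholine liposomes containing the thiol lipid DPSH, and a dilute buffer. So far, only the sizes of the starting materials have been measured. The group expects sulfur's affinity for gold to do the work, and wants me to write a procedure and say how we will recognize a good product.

That affinity only helps if the surfaces meet. DPSH has an anionic phosphate, citrate gold is also negative, and dilute buffer barely screens the repulsion. If I simply combine them, I will probably get two separate populations. Adding salt risks aggregating the colloid, so my main job is to turn the vesicles positive before they see any gold.

1. I will read their zeta potential in the working buffer. A negative value means the charge has to change.
2. If I may alter the lipids, I will extrude a 65:25:10 mixture by mass of DOPC, cationic DOTAP and DPSH. It should read close to +40 mV at neutral pH.
3. Into 220 µL of stirring gold (about 12 nm, roughly 1 mM in atoms), I will put 100 µL of these liposomes at 3 mg/mL, then stir for two hours at room temperature.
4. If the composition must stay, I will instead titrate a 9 mg/mL stock with 1 M HCl until it reads positive, possibly near pH 2. I will feed it into the gold at the same volume ratio, 50 µL every three minutes. After two hours of stirring, I will dialyze overnight against cold Tris and check the pH. I must never acidify the colloid by itself, as it would clump in minutes.
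5. I will adjust the proportions to find the greatest loading that stays dispersed.
6. With both starting materials as references, I will look for a Z-average gain of roughly 15–45 nm, polydispersity around 0.2 or lower, and no free-gold or aggregate peak. With DOTAP, I also expect a lower zeta potential and a plasmon red shift near 10 nm after subtracting the liposome spectrum. Zeta potential cannot confirm binding after acid treatment.

These figures have a narrow basis, and evidence for Au–S bonds is indirect. I will carry thiol-free vesicles through as a control.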